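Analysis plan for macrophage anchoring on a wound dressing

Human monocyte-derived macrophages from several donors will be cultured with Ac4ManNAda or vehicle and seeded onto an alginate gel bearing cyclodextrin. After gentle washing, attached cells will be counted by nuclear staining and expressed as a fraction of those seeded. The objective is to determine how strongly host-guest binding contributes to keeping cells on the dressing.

The primary outcome will be attachment to cyclodextrin gel minus attachment to plain gel, calculated within each donor's labeled batch. Gel preblocked with amantadine should lose much of this advantage.

Comparing labeled with vehicle-treated cells could exaggerate binding because adamantane can itself activate macrophages. RAW 264.7 cells given 400 µM Ac4ManNAda for 48 hours become more adherent, gain CD11b, and approach lipopolysaccharide-stimulated levels of CD86 and F-actin without producing nitric oxide. We will therefore estimate activation separately as labeled minus vehicle-treated attachment to plain gel.

Because that expectation comes from a single mouse line, we will test it in each donor without cyclodextrin. Arms will comprise vehicle, endotoxin-tested Ac4ManNAda, amantadine and adamantanecarboxylic acid up to 800 µM, ManNAc at fivefold the labeling concentration, and dose-matched Ac4ManNAc. Lipopolysaccharide at 100 ng/mL for 24 hours will provide the reference. CD11b, CD86 and phalloidin signals will be divided by vehicle signals. Increases with free tags but neither control sugar will implicate adamantane, even if the Griess assay is negative.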